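Susceptibility testing is meant to show whether an antifungal is worth pursuing. Yet a compound that blocks unsaturated fatty acid synthesis can look useless against Cryptococcus in air and inhibit it at the carbon dioxide level of tissue, possibly because the gas remodels the fungal membrane.

Similarly, Arabidopsis seedlings slightly short of the hormone auxin can grow nearly normal roots on flat plates in steady light. On upright plates moved from darkness to light, their roots wander and the tips degenerate, for unknown reasons. In both cases, the routine test omits the circumstances in which the weakness counts.

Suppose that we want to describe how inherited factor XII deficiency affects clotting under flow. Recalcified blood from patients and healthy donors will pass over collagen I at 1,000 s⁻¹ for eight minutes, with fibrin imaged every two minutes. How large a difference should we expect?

This plan also relies on one simplified condition, and a component that is barely called upon is barely missed. Here the counterpart of the absent gas or light change is tissue factor (TF). Even healthy blood makes little fibrin on collagen this quickly, so expect a small gap that may understate the deficiency.

Although TF is supposed to bypass factor XII, removing that factor's activity can cost more fibrin on collagen with immobilised TF. Laboratories disagree about this, so check it on paired spots. Coat both with collagen at 50 µg/mL, overlay the downstream one with about 500 pM TF, and make it the primary readout. Adjust TF until healthy blood deposits fibrin mainly between four and eight minutes, and confirm that the factor XIIa blocker corn trypsin inhibitor (40 µg/mL) reduces it. Then compare patients with donors by absolute coverage on each surface.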